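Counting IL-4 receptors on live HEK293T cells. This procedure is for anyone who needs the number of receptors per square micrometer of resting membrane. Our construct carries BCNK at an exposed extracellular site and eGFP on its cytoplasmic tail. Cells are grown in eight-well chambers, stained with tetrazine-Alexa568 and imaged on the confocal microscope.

1. Stain with 1.6 µM dye for 5 minutes on ice. Labeling slows sharply after 1-2 minutes, leaving roughly a fifth tagged. Extra dye adds little and can harm cells.
2. Compare 2, 5 and 30 minutes yourself, because results differ between labs.
3. Convert membrane signals into molecule numbers using each fluorophore's brightness from fluorescence correlation spectroscopy. Pre-react the dye standard with BCNK, since tetrazine quenches it.
4. Calculate the labeled fraction as dye ÷ (eGFP ÷ 0.8), which allows for dark eGFP.
5. Divide dye counts by that fraction to include unlabeled receptors.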